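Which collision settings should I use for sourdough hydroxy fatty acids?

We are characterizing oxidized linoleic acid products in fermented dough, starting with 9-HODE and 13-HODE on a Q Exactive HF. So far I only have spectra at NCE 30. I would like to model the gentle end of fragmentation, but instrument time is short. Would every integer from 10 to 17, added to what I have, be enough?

Probably not, because on that instrument such lipids often fragment almost identically at every setting below about 18. Your eight additions could amount to one point. The boundary may vary, so test it with repeated scans at 10, 18 and 20. Fill in between 10 and 18 only if those two disagree beyond scatter, and search upward if all three agree. Put your tightest spacing just past where change begins, for example 20, 22 and 24, followed by 27, 32 and 40. Fit from that edge upward, and never extrapolate beneath it.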